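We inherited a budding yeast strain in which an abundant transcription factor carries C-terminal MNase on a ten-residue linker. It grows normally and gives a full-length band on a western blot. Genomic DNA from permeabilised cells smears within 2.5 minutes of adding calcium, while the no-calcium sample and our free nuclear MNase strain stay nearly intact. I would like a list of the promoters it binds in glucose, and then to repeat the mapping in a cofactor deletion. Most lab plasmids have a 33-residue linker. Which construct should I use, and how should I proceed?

Use the strain you have. A short linker is a concern when the tagged terminus might be held too far from DNA for the nuclease to reach, and neither growth nor a western blot excludes that. Your gel does. The fusion cuts in response to calcium, well ahead of the free enzyme, so there is no reach problem to fix by rebuilding.

1. Grow replicate cultures of the fusion and free MNase strains in glucose, and harvest and permeabilise them identically.
2. Set aside a sample without calcium. Add calcium to the rest and stop aliquots at 10, 20, 30, 40 and 60 seconds. The longer digestion that suited your gel would raise background and bring in sites with weak motifs.
3. Purify the DNA, prepare libraries, sequence both ends and count fragment ends at every base.
4. Multiply each count by genome size divided by that library's mapped fragments. Subtract the free MNase counts from the same time point, scaled in the same way.
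5. Choose the time with the best signal over background at known targets. For an abundant factor, this is usually 30–40 seconds.
6. Align strong, isolated motifs in one orientation and average the corrected signal around them. This shows whether one bound site is cut on one flank, on both, or internally as well, so that you do not count its peaks as separate sites.
7. Call peaks that recur across replicates, group them into sites using that profile, and assign the sites to promoters.
8. Make the cofactor deletion in this same strain and in the free MNase control. Check fusion abundance, then repeat the mapping at the chosen time.

Keeping one construct throughout means that differences between the parent and the deletion cannot come from a change of tether.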